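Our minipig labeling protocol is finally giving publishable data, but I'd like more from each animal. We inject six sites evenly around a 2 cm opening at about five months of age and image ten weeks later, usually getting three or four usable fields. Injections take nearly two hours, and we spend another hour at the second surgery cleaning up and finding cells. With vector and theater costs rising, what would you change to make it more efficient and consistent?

I'd first move the injections from a ring into the medial half of the opening. As a young minipig's skull remodels and the brain tilts relative to it, lateral sites can end up under bone while medial ones stay visible. That may account for both your lost fields and much of the searching. The direction may vary with breed and skull location, so check your records by plotting usable sites by position around the opening. If failures instead follow injection order, look for clogging or reflux.

- Try four sites on gyral crowns, about 3 mm apart front to back, clear of the sagittal sinus and large vessels and with room for the objective. At the same dose per site, that saves a third of the vector and around 40 minutes. A good patch can often supply several nonoverlapping fields.

- Run two injectors at once, with separate syringes so a blockage can't divert the flow. Keep your proven rate and dwell time, since rushing invites reflux. Four sites could then take about 40 minutes in total.

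- Load only what you need from single-use aliquots of one lot, use tubing with little dead volume, and confirm flow before each penetration.

- Photograph every pipette position against the vessels. At reopening, match the picture and survey with widefield fluorescence before switching to two-photon imaging. If a site is missing, follow its vessels to the rim and extend the opening laterally.

- If you don't already, leave a thin silicone sheet under the dura, extending beyond the labeled area and glued to the dura so it can't migrate. It limits adhesions and gives you a clean dissection plane. A separate polypropylene ring lining the hole limits ingrowth.

To get more from each pig, spend the recovered time imaging two or three depths per field, separated by at least 40 to 50 µm to avoid counting cells twice. The animal remains your biological replicate, so extra cells won't fully substitute for more pigs.

Introduce the layout and photographs in the next two animals, keeping the vector, dose and ten-week interval fixed, and compare usable fields per theater hour. No safe margin is established, so record distances from the rim at both surgeries. If your question requires widely separated areas, keep six sites, spread them front to back where possible, expect to uncover any lateral ones, and rely on parallel injection for the savings.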